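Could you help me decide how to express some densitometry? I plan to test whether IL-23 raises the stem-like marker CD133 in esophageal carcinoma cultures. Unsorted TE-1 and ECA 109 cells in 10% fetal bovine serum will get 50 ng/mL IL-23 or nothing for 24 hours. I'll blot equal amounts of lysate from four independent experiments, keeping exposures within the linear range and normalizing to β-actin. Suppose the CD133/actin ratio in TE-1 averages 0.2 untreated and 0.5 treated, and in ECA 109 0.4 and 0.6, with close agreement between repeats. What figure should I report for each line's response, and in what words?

The natural figure is fold change over each line's own untreated control, which is 2.5-fold for TE-1 (a 150% increase) and 1.5-fold for ECA 109 (a 50% increase). Calculate the treated/untreated ratio within each experiment, report the geometric mean with its 95% confidence interval, and run paired tests on the log values. The raw ratios depend on antibodies and exposure, so their differences of 0.3 and 0.2 have little meaning alone.

These fold changes would mislead if the bands were saturated or IL-23 substantially altered actin. You are staying within the linear range, and a 24-hour cytokine treatment is unlikely to shift actin that far. With equal loading, such a shift would also be visible on your blots.

The straightforward figures therefore hold, and you can write: "IL-23 (50 ng/mL, 24 hours) increased β-actin-normalized CD133 protein in unsorted cultures approximately 2.5-fold in TE-1 and 1.5-fold in ECA 109, relative to untreated controls (n = 4 independent experiments)."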